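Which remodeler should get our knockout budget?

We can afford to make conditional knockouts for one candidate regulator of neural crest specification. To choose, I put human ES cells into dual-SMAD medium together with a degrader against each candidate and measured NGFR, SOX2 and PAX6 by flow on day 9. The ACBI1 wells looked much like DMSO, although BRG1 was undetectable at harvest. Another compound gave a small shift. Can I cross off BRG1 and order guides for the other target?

Best answer: Hold the order. ACBI1 started at induction can miss a crest shift that appears when dosing begins a day earlier. Residual BRG1 may act early, or its chromatin effects may linger, and a harvest blot excludes neither.

Repeat with each degrader from day −1 through day 9, confirming target loss and retained OCT4 and NANOG on day 0. Rank candidates on those arms. Then locate the window by varying starts and, separately, washouts of pretreated wells across days 0–3. This timing rests on BRG1 in one line, so map each target.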